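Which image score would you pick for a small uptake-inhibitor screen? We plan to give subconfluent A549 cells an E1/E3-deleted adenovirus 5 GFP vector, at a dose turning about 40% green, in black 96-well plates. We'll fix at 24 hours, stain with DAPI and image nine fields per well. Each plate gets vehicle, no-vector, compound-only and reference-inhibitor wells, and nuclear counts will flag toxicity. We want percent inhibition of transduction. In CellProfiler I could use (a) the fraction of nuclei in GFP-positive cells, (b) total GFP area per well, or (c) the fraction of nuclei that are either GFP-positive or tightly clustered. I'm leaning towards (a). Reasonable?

Between the medium and a green cell, your vector has to bind, enter, escape the endosome, reach the nucleus and express GFP. What matters for scoring is whether it can then go anywhere else. A549 cells do not supply E1, so the deleted vector should not produce spreading infection, and 24 hours leaves little time for a second round anyway. Each green cell therefore reflects the original inoculum, apart from some daughters of transduced cells, which also enter the denominator.

Could infected cells end up in clusters that hide them from a GFP count? This vector does not fuse cells into syncytia, and marked rounding or clumping is unlikely at this dose and time. Tightly packed nuclei will mostly reflect division or uneven seeding. Option (c) would count those as transduced, adding a background that makes good inhibitors look weaker.

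The GFP itself stays in the expressing cell and diffuses into its nucleus, so you can measure it within the DAPI mask without drawing precise cell borders. Total area, option (b), would also depend on cell number and spreading, and a compound that merely shrank cells could look like a hit. A fraction largely avoids that, and subconfluent cultures should segment well.

At the imaging step, fluorescent compounds could mimic GFP, but your compound-only wells will expose them, while the no-vector wells set the threshold. Cell loss could distort the fraction, which your nuclear counts will flag. At 40% positive you are well short of saturation, and nine fields should give ample cells. Some cells receive more than one effective particle, so halving delivery would take you to about 23% positive rather than 20%, a small compression that preserves ranking. A compound acting after entry would also lower the score, which is consistent with reporting inhibition of transduction.

Go with (a). Calculate percent inhibition as 100 times one minus the ratio of the treated fraction to the same plate's vehicle fraction, after subtracting the no-vector background from both, and run the screen as designed.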